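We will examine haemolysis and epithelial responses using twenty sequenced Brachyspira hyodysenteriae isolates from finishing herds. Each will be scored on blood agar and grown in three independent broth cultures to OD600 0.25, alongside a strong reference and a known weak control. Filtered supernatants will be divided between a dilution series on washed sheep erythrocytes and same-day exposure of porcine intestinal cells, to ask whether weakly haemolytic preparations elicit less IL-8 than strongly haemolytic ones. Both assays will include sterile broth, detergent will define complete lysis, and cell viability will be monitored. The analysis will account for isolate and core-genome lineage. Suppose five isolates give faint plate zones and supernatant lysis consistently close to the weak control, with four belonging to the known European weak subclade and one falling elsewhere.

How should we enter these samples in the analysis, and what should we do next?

The isolate outside the European weak subclade is the one that invites special treatment, but the question concerns the haemolytic activity of each preparation, and that has been measured directly. Subclade membership predicts weakness among the strains used to define it. It does not imply that other lineages must be strong, since different changes in haemolysin production or export could give the same phenotype.

A faint zone alone could reflect poor growth or the agar. Here it agrees with a dilution series from three independent cultures harvested at matched density, alongside strong and weak controls, which makes a culture accident unlikely. In routine diagnostics, weak haemolysis would also suggest another Brachyspira species, but these isolates are sequenced, and a misidentification would be conspicuous in the core-genome alignment. Loss of activity in storage is little threat, because the same filtrate is divided between assays and reaches the cells that day.

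Sheep erythrocytes need not predict how porcine epithelium responds, but that relationship is what the experiment tests. Strong preparations might kill cells and so depress IL-8, while broth might stimulate it, and the viability readings and sterile broth already address both. The remaining limit is that four weak isolates are relatives and may share other secreted factors. Accounting for lineage is appropriate, though the estimate will probably be imprecise. The fifth isolate helps to separate phenotype from ancestry, without being enough to show that haemolysin causes any difference.

All five should be entered as weakly haemolytic, each retaining its measured lytic activity and actual lineage, with the three cultures treated as replicates within isolate. The IL-8 comparison should then go ahead as designed.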